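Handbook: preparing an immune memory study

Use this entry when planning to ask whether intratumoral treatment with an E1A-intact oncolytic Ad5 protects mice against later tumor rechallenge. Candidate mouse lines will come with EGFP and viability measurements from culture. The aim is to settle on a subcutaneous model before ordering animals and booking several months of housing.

A shortlist of only green or dying lines would lose B16, and could end the memory project for apparent lack of a model. With ZD55, B16 shows essentially no reporter or death at 1,000 plaque-forming units (PFU) per cell. Even so, it expresses E1A and gains surface MHC I and CD80, and its injected tumors respond strongly in a CD8-dependent manner.

1. Check the pairing. Subcutaneous B16 injected with ZD55 needs no further screening. A different line, backbone or route needs its own evidence.

2. Base each new choice on a small efficacy pilot, the decisive step. In immunocompetent mice, inject tumors of about 80 mm³ with 7.5 × 10^8 PFU in 50 μL daily for five days. Include a vehicle group to account for the injections themselves. The pilot spends animals, leaves the infected cell types unknown, and has never been ranked against other selection procedures.

3. Score the injected tumor, and do not substitute nude mice. Efficacy against B16 is much weaker in distant tumors and in nude hosts.

4. If the project also requires viral gene expression in a dark line, blot for E1A one to two days after 1,000 PFU per cell. Run uninfected cells for background, cells washed and collected straight after virus addition for carryover, and infected A375 cells as a permissive human control.

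5. Read the blot narrowly. Fresh E1A preserves the line's candidacy but fits either widespread stalled infection or entry into a few cells. If only A375 is positive, move expression work to another line, though slight entry or a response in mice is still possible. Redo the blot if controls fail.

6. Book the long study on the pilot result, because E1A and surface markers have no established predictive value. Take a responsive line forward to test memory, even if it never turns green.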